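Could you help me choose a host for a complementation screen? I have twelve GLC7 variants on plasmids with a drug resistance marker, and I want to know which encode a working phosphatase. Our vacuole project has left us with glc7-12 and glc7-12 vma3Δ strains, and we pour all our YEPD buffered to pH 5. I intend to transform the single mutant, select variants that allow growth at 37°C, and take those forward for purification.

Keep the single mutant as your host, but score rescue on unbuffered YEPD. Your pH 5 medium suppresses glc7-12, so even empty-vector cells should grow at 37°C, and inactive variants would pass. On that medium, expect very poor growth only from glc7-12 vma3Δ, whose V-ATPase defect would complicate your screen.

First spot empty-vector and wild-type GLC7 transformants on both media at 25°C and 37°C, since the evidence for suppression is limited and your background may differ. Screen the variants once you have a condition where the empty vector fails and GLC7 rescues.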